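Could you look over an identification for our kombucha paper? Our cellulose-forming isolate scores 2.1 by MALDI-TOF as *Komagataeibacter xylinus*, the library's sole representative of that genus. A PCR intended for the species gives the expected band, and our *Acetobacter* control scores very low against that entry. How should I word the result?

The words "sole representative" matter most. *K. xylinus* has close relatives, and none could compete for your match. They may share enough peaks and primer sites to pass both tests, even though the more distant *Acetobacter* fails. Write "*Komagataeibacter* sp." for now. Sequence the genome and calculate average nucleotide identity in both directions against the genus's type strains, naming a species only if one reaches the 95–96% boundary. Reports of this error are mixed, so use that result to check whether your library's call was right.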